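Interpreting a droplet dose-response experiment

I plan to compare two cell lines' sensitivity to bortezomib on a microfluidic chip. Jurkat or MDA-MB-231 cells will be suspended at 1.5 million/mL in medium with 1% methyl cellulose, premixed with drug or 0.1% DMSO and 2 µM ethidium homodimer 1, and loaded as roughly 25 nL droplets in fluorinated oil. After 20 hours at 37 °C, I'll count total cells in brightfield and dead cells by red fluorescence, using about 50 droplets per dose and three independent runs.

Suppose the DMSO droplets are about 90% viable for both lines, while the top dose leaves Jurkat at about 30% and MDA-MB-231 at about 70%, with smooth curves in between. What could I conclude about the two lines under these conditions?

If this comparison turned out wrong despite healthy DMSO droplets, the cause would have to be something that acts only alongside the drug or distorts the counting of dying cells.

One candidate is the ethidium homodimer, a DNA binder present for all 20 hours. The vehicle droplets limit its outright toxicity to about 10%, but cannot reveal slowed division or synergy with bortezomib. To create your 40-point gap, it would have to enter living cells and sensitize Jurkat far more than MDA-MB-231. It is a large, highly charged molecule that intact membranes exclude well, so it reaches DNA mainly once a cell is already dying. Twenty hours also allows at most about one division, so even altered growth could hardly produce that gap. I would dismiss this.

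Counting is another candidate. Each droplet holds about 38 cells, and clumping or apoptotic fragmentation could blur the brightfield total. However, methyl cellulose limits aggregation, and turning 70% dead into 30% would take a more than twofold error that should be obvious in the images. Modest errors are plausible, but they would leave the order unchanged.

The remaining issue is what the endpoint captures. The stain reports membrane failure, which comes late in apoptosis, and MDA-MB-231 cells are being held without their usual attachment. Their 90% control viability shows that they tolerate this, but they might die more slowly than Jurkat or respond differently as a monolayer. That limits how far you can extend the result.

You could conclude that Jurkat is more sensitive to bortezomib killing than MDA-MB-231 in these droplets at 20 hours. Relative to vehicle, top-dose survival is about 33% versus 78%. You can interpolate a Jurkat LC50 where raw viability crosses 45%, while the MDA-MB-231 LC50 should be reported as above the highest concentration tested.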